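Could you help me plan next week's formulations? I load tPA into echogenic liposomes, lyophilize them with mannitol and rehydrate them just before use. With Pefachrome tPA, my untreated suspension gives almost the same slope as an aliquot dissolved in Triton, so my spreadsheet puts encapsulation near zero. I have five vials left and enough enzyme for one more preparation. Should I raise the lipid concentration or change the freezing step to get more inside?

What stands out is your pairing of a small peptide substrate with freeze-dried echogenic liposomes. Enclosed tPA can cleave that substrate without lysis, so even a loaded batch can give matching slopes. Before reformulating, remeasure one vial with PAI-1, a protein inhibitor from which enclosed enzyme is shielded.

Make four equal-volume samples: untreated (A), PAI-1 only (B), 0.5% Triton only (C), and Triton followed by PAI-1 (D). Use two to four moles of active inhibitor per mole of tPA, allowing five minutes per treatment at room temperature. Dilute into the linear range and read your usual slopes.

Your enclosed percentage is 100 × B/A. Don't discard B because the inhibition looks incomplete, since activity that persists there and vanishes in D is exactly what you want. Quote 100 × D/C as background, and verify that free tPA is nearly silenced and B holds with more inhibitor.

Experience varies between labs, so recheck the lysis gain after correcting C for Triton's effect on free tPA. If a clear gain emerges, use 100 × [1 − (A − B)/C] with that corrected value.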